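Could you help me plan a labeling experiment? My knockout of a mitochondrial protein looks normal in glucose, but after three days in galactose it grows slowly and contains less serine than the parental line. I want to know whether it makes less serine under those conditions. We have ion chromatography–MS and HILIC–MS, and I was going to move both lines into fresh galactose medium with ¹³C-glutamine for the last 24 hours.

Use a brief glucose pulse as your tracer. Glutamine puts little label into 3-phosphoglycerate (3-PG), the precursor of serine, and galactose enters glycolysis slowly. Glucose labels 3-PG within minutes, and a defect built up over days can survive that exposure.

1. Grow both lines in unlabeled galactose for 72 hours, seeding the knockout more densely to match cell numbers at harvest.
2. Spike concentrated [U-¹³C₆]glucose into the existing medium, without washing. Pilot the lowest dose that labels 3-PG well.
3. Quench separate wells at 10 and 30 minutes, at least in triplicate.
4. Measure 3-PG and phosphoserine by ion chromatography–MS, and serine by HILIC–MS.
5. Correct for natural abundance, then divide M+3 by the sum of M+0 through M+3.

If 3-PG labeling is substantial and similar in both lines, lower phosphoserine and serine labeling points to a block downstream of 3-PG. The pulse does not give absolute flux on galactose, and it could miss a rapidly reversed defect. Validation is limited, so also check unpulsed cultures for accumulated 3-PG and depleted phosphoserine and serine.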